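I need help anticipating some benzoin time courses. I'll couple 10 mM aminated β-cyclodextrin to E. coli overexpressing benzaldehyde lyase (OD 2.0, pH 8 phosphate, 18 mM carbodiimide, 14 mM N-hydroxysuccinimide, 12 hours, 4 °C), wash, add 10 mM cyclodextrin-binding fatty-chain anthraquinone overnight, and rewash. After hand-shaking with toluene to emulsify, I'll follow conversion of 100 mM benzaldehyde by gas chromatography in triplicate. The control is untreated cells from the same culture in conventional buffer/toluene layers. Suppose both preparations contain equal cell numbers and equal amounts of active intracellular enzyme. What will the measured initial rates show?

With equal active enzyme in both preparations, I'm really comparing how quickly benzaldehyde reaches it. Most of the substrate will sit in the toluene. In the layered control, it must cross a small interface and travel through buffer to the cells. The fatty coat should instead hold cells on droplet surfaces, providing far more interface and a very short path, both for benzaldehyde going in and for poorly soluble benzoin coming out.

I do wonder whether the coat also acts as a barrier. To cancel that gain, it would have to resist transport as much as the control's unstirred aqueous layer, roughly tens of micrometres or more. But grafted cyclodextrins and their guests should form a discontinuous layer roughly nanometres thick, and small, neutral benzaldehyde passes readily through fatty material. The cavities can bind benzaldehyde, but binding is reversible, and the few left after washing cannot sequester much of 100 mM. Carbodiimide may also crosslink the envelope, but that won't seal it against so small a molecule, particularly as toluene permeabilises membranes. Enzyme damage during coupling is excluded by your premise.

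The anthraquinone could also act as a photosensitiser, oxidising benzaldehyde or damaging the lyase during the run. That would need to be fast enough to compete with an overexpressed enzyme at the earliest time points. With only the surface-bound dye remaining and no deliberate illumination, I expect it to be minor.

So I expect the coated cells in emulsion to show a clearly higher initial rate of benzoin formation than the untreated cells in layers. The size of the gain depends on how strongly transport limits the control, so vigorous stirring or low enzyme loading would narrow it. I would read the difference as improved mass transfer, with no need for the enzyme itself to be more active.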